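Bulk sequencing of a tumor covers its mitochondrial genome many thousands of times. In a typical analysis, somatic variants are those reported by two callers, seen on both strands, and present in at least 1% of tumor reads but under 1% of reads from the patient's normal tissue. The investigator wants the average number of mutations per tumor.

An observed mutant fraction is roughly the true fraction plus systematic error plus sampling noise. Depth shrinks only the noise. Systematic error can affect both strands, fool both callers, and exceed 1% in the tumor alone. Calls crowded just above 1% may therefore inflate the count severalfold.

It follows that you should count above 5% by default. Compare the substitutions at 1–2%, 2–3% and 3–5% with those above 5%, watching especially for excess T>G. Because errors vary between workflows, you may lower the cutoff if every added bin matches.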